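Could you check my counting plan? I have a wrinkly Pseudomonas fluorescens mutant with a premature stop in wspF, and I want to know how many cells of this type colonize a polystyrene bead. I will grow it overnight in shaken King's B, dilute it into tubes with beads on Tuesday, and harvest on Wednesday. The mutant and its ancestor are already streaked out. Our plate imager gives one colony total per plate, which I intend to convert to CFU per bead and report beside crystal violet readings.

Replace the single total with separate wrinkly and smooth counts, for both the inoculum and the harvest. Even on your short schedule, roughly 20–40% of bead colonies may be smooth. Excess matrix is costly, so suppressor mutants that make less probably spread during shaking, and beads do not reliably exclude them. Your imager's total could overstate wrinkly CFU about 1.25- to 1.7-fold.

1. Start at least three overnights, each from its own wrinkly colony, with no extra liquid passages.
2. Break up aggregates before sampling, since the free-swimming portion may be disproportionately smooth. Try sonicating for 10 seconds at 30% amplitude, then adjust after checking clumps and viability.
3. Plate dilutions of every inoculum on Tuesday.
4. Dilute each culture 1:100 into a tube with two beads, and shake for 24 hours at 28°C.
5. Vortex one bead in a known volume and plate dilutions. Check dispersal, because a wrinkly clump gives only one colony and exaggerates the smooth share.
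6. Score both sets of plates by eye beside ancestral colonies of equal age.
7. Stain the second bead in 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read at 590 nm. This signal comes from the whole mixture and need not track CFU.

For each type, CFU per bead = colonies × dilution factor × recovery volume / plated volume. Report total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for every replicate. Comparing Tuesday's fraction with Wednesday's shows when smooth cells accumulated.

Restreak some smooth colonies to confirm that they stay smooth. If their origin matters, sequence wspF: suppressors keep your stop mutation, while contaminating ancestors and true revertants lack it.

The expected range rests on narrow evidence, so rely on your own fractions. Because the types may interact, even your wrinkly count cannot show what a pure culture would achieve.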